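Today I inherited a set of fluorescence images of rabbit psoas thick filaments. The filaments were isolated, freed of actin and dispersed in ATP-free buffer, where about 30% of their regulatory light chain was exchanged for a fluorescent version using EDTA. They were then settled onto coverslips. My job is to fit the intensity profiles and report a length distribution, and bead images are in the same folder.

Do I need to allow for extra label near the center? That can happen during rigor exchange within sarcomeres, where sites outside overlap seem easier to reach, though labs differ and I would check it in any fiber preparation. These filaments were labeled in suspension without actin, so there was no overlap lattice to restrict access. I'll use the ordinary model, with uniform label on both arms and a central bare zone, convolved with the bead profile. I'll fit length, amplitude and background, look over the residuals, and plot the lengths.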